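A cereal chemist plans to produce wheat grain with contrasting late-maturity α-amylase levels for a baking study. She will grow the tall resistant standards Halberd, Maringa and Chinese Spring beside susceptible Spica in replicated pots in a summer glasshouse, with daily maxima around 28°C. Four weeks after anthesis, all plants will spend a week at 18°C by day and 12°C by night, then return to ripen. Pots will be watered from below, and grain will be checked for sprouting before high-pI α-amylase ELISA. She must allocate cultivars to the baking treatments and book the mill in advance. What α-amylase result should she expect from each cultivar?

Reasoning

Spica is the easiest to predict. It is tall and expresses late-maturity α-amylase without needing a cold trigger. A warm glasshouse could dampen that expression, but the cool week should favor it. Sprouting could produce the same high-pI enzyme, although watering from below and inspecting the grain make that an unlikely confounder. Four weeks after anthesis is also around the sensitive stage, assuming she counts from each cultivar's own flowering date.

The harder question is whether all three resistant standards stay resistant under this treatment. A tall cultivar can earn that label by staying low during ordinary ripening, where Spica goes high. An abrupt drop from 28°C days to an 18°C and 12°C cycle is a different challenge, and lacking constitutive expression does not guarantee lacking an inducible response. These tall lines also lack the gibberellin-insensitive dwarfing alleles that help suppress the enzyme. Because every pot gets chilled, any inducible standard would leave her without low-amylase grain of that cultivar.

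Is there any ground for exempting one of the three? All are tall, all get the same drop of about ten degrees, and nothing given shows that any has stayed low after it. Using three cultivars looks like insurance, but they could fail together. More pots would only replicate the treatment, and waiting to pick the lowest by ELISA could leave her with nothing low enough to bake.

That establishes a risk. Experimental work on these wheats, though limited, adds that all three owe their resistance to chromosome 7B, and that such lines can turn positive when warm growth is followed by a cool shock, although they tend to remain below susceptible lines. Results differ between laboratories, so she needs to check this in her own glasshouse.

She should expect Spica to be high, and Halberd, Maringa and Chinese Spring each to be at real risk of elevated α-amylase. None of their chilled grain should be booked as the low treatment.

I would keep replicate pots of all three on the bench throughout, and book the mill around that unshocked grain as the low treatment and chilled Spica as the high one. Comparing chilled and unchilled grain of each cultivar by ELISA before milling will confirm the low lots and show how much the shock induced.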